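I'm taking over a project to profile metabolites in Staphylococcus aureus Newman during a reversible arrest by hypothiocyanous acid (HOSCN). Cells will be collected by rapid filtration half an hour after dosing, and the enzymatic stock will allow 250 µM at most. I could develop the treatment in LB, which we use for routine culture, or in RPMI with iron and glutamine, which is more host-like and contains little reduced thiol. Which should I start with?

The case for RPMI includes an untested inference: fewer known scavengers should mean a stronger effect. That holds if everything else stays equal, and between two growth media very little does. Other components may use up the agent, and differently nourished cells may resist it differently. When the agent is in short supply, I can't make up for a bad guess by adding more.

So I could spend weeks in RPMI at my 250 µM limit, remaking stocks or concluding that Newman can't be arrested, when another medium might have worked at once.

Which way to lean comes from strain COL. It is more susceptible in LB, losing about one hour of growth at 135 µM and two at 250 µM before recovering. In supplemented RPMI it grows through 250 µM with hardly a check. With only one strain to go on and no established cause, I can suspect the same of Newman but must titrate it myself.

LB comes first, then. I'll grow three separate cultures to OD540 0.5, holding that density constant because the cells detoxify HOSCN. Portions will get 0, 95, 135, 175 or 250 µM, topped up to equal volume with buffer, and I'll watch them for four hours. I want a pause that comfortably outlasts the half-hour harvest, with no decline in viable counts. I'll also try 250 µM from that day's batch in RPMI against its own control. If only the LB cultures pause, the project stays in LB.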